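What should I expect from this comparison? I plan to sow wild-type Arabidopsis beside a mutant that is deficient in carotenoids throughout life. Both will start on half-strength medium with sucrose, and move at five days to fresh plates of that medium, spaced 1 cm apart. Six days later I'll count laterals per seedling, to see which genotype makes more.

Crowding often confounds root counts, but your spacing is the same for both. A transfer followed by one overall count does raise another question, since a summary can conceal phases that disagree. In nematodes, a diet's early survival benefit can disappear in a test covering all ages.

The equivalent in roots requires carotenoid synthesis to be blocked partway through growth. Moving seedlings onto the inhibitor fluridone does that, adding laterals on existing root while reducing them on new root, so the total may hardly change.

Your mutant is deficient from the outset, and its transfer starts no treatment. Such mutants are known to make fewer lateral roots. Expect a lower count than in wild type, and compare whole-seedling totals as you intended.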